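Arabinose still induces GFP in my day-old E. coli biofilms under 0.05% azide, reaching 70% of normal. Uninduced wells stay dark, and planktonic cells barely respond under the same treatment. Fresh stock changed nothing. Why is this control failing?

Your azide dose is probably far too low, leaving the biofilm cells enough ATP to express GFP. Azide at 0.05% is only about 8 mM, a preservative dose, whereas silencing an established biofilm can take several percent for a couple of hours. One possible reason is that cells in an oxygen-poor biofilm are already adapted to fermentation. They can ferment sugars in the medium, including arabinose itself if the strain is Ara positive. They also tend to express more cytochrome bd, which is relatively azide tolerant. Aerated planktonic cells depend more on sensitive respiration, which fits your result.

Find the dose for your strain by titrating 0.5 to 10% (w/v) on biofilms, following ATP or a lux reporter over time. Take the lowest that holds the signal at background and keep it present during induction. Check that biomass holds and induction returns after washout, and include equimolar NaCl, since salt alone can suppress expression. These amounts are highly toxic, so weigh azide in a hood and keep it away from acid.

Two other causes are worth checking:

- The effective dose may be lower in the biofilm wells. Azide is more potent at acidic pH, and cell density and timing may differ between your assays. Rinse, use the same fresh buffered medium for both, and pretreat for about two hours.
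- The 70% may be inflated. If uninhibited wells have plateaued or saturated the detector, slowly inducing cells appear to catch up. Read every 15 minutes at lower gain and compare initial slopes per unit biomass.

To separate these in one run, induce intact biofilms, resuspended biofilm cells and planktonic cells at matched density, each with and without azide. If resuspended cells still induce, their physiology is responsible. If they become sensitive, the biofilm's local environment matters more. Add a set in carbon-free buffer to see whether the medium is fueling expression, and check your genotype, since MG1655 consumes arabinose whereas BW25113 and TOP10 cannot. Avoid adding glucose as a fermentation test, because it represses the arabinose promoter.

If you'd rather avoid that much azide, the best replacement depends on what the control is for. To show that the signal needs new protein synthesis, use chloramphenicol at 100 to 200 µg/mL, starting 30 minutes before induction, or tetracycline if your plasmid confers chloramphenicol resistance. To show energy dependence, try 50 to 100 µM CCCP in carbon-free buffer with a DMSO control, and confirm depletion with a luciferase ATP assay. If you only need an inactive baseline, fix the biofilms with formaldehyde and rinse before inducing.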